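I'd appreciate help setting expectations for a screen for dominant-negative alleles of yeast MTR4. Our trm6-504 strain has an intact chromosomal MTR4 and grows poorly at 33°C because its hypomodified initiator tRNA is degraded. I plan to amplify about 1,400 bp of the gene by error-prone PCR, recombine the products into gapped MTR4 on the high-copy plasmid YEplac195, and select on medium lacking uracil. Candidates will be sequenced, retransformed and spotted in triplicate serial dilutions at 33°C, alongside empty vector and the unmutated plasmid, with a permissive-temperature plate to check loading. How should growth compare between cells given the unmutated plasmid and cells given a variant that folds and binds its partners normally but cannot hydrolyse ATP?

Mtr4 is the helicase of the TRAMP complex, and it uses ATP hydrolysis to unwind hypomodified initiator tRNA and deliver it to the nuclear exosome. A variant that binds normally but cannot hydrolyse ATP will tie up partners and substrates in unproductive complexes, competing with the chromosomally encoded protein. More initiator tRNA then survives, and since it still works in translation, growth improves.

That competition may depend on the excess protein supplied by YEplac195. This would matter if you wanted to claim dominance at single copy, but overproduction is a normal way to find dominant negatives, and your unmutated plasmid controls for the effect of extra Mtr4 itself.

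At 33°C, expect cells with the ATPase-dead variant to grow better, forming colonies further along the dilution series. Cells with the unmutated plasmid should keep degrading the tRNA and grow poorly, much like those with empty vector. On the permissive plate, growth should be broadly similar, although the variant may give somewhat smaller colonies because Mtr4 also has essential roles in RNA processing.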